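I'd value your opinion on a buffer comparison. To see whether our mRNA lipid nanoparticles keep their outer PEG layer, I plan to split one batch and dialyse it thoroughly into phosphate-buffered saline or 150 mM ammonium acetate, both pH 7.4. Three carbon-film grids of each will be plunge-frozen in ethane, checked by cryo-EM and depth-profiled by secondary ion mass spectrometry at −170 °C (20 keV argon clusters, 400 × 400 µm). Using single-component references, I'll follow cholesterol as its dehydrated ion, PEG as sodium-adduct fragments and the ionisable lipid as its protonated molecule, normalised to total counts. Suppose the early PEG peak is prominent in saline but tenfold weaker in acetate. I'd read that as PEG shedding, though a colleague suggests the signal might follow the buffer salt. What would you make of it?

Let me start with what makes that signal. A sodium-adduct fragment needs both PEG and sodium. Your saline supplies roughly 150 mM sodium, while thorough dialysis into ammonium acetate leaves only traces. So the same PEG layer could easily give tenfold fewer sodium adducts, and that is exactly the direction you would read as shedding.

Would the controls catch it? Normalising to total counts won't correct a change in one ion's yield. Cholesterol and the ionisable lipid don't need sodium to be detected, so they could look steady either way. Cryo-EM barely sees PEG, so intact particles wouldn't settle it either.

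I'd add sodium back to an aliquot of the acetate sample just before freezing, matching the saline level. If the early peak returns, the PEG was there all along. I'd also run equal amounts of PEG-lipid reference in both buffers. For retention itself, separate the particles by size exclusion and measure their PEG-lipid to cholesterol ratio by liquid chromatography.

As planned, the tenfold drop can't be read as shedding, and missing sodium is the likelier explanation.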